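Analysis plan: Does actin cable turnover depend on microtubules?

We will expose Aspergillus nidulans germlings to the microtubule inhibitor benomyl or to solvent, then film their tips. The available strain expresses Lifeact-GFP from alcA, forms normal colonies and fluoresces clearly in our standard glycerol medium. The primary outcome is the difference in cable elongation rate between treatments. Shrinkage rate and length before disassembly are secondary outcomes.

The natural first choice would be to keep both groups on glycerol and rely on the solvent control. However, that medium produces enough Lifeact to make cables grow roughly six times slower and become three times longer. Both groups would contain artificially stabilized actin, which could hide or distort a drug response.

We will therefore culture overnight at 28°C, treat and image in minimal medium containing 2% threonine plus 0.01% glucose. The small dose of repressor restrains induction, leaving less Lifeact than glycerol does. After trying neighboring glucose concentrations in our chambers, we will adopt the faintest trackable condition and fix the inoculum, volume and culture age.

Movies will last 30–60 s at 100–200 ms intervals. Each rate will be length change divided by phase duration, and treatments will be compared using means from independent cultures. Meshed control cables or control rates near 0.1 µm/s will prompt a repeat with slightly more glucose.

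Evidence for this medium is slim, and mild slowing may persist. We will check our conclusion in a separate alcA-GFP-tropomyosin strain, for which 2% glycerol is appropriate.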